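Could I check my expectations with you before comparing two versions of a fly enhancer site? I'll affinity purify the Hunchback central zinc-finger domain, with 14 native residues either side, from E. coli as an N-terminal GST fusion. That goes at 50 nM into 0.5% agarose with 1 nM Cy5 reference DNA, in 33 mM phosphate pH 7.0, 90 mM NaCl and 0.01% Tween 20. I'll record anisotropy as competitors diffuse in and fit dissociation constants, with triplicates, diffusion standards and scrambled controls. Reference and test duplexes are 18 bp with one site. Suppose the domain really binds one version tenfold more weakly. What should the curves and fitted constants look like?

Let's compare amounts. We have 50 nM protein and 1 nM probe, so the probe barely depletes it. A roughly 12 kDa duplex binding a roughly 85 kDa GST fusion dimer should give a clear anisotropy increase, and both are far smaller than the agarose pores.

Could that dimer add avidity? It would need two sites on one DNA, and our 18 bp duplexes offer one, so it should barely affect the ratio. Could the fingers lose zinc in unsupplemented phosphate? Folded fingers bind zinc very tightly and we have no strong chelator, so wholesale loss is unlikely. A modest inactive fraction would affect both competitors alike.

What does run out is free competitor. If its dissociation constant is a few nanomolar, we still need tens of nanomolar to occupy the protein. That can compress the midpoint shift, but a full competitive mass-balance fit using active protein concentration accounts for it.

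We should see anisotropy fall towards the free-probe value as either competitor arrives. The weaker version should need up to roughly tenfold more competitor, so it falls later at a given depth, and its fitted dissociation constant should be about tenfold higher. Scrambled DNA should compete only at much higher concentrations.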